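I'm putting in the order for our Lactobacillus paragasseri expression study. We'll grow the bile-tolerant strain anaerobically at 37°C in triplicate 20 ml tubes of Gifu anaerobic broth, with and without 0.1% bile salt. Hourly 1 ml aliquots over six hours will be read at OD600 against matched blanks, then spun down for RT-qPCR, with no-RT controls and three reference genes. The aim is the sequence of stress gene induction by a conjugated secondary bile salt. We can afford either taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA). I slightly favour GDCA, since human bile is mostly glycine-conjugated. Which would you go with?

For the first hour or so, your cells would find the two salts fairly similar. The broth is near neutral, both compounds are dissolved, and at roughly 2 mM either should provide a membrane stress. GDCA's resemblance to human bile counts in its favour at that stage.

But the cells are fermenting the broth's sugar to lactic acid in a tube with no pH control. Gifu broth is not especially sugary, yet a growing Lactobacillus culture could still approach pH 5 in your later samples, depending on the inoculum. GDCA has an effective pKa of around 4 to 5, so an increasing share becomes protonated. That form enters cells more readily, carrying acid with it, and is poorly soluble. The cells could thus meet a sharpening stress, followed by a falling dissolved dose as it precipitates. TDCA's sulfonate stays charged at any pH this culture can reach.

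Now follow one of those late aliquots. Any precipitate scatters light and gets counted as growth, while the matched blank, which never fermented, stays clear. In the centrifuge, the solid comes down with the cells. Your reference genes and no-RT controls could all behave, and a late wave of induction would still be ambiguous between the next step in the response and a change in the stressor. That goes directly to the sequence you want to establish. Bile tolerance doesn't protect you, since good growth is what drives the acidification.

The other usual worries are smaller. Sampling removes only about a third of each tube, and it does so equally in treated and untreated cultures. Bile salt hydrolase is a remaining risk with either compound, because it releases poorly soluble deoxycholate, although many lactobacillus enzymes prefer glycine conjugates, which again leans towards taurine.

Both meet your aim of a conjugated secondary bile salt, so I would order TDCA. As you spin the aliquots, look for chalky material absent from the untreated pellets. If it appears, disregard OD600 from that point and treat those expression samples as possible responses to a mixture containing free deoxycholate.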